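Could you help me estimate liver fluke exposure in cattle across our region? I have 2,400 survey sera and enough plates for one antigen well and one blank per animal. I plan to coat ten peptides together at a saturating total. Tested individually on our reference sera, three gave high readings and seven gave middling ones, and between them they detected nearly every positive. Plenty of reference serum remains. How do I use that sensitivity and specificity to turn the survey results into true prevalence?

Your correction needs the sensitivity of the well you will actually use, and your present figure is probably too high. Peptides coated together usually yield less signal than an animal's best peptide alone, even when antigen is plentiful. The likely reason is that fewer antibodies can attach by both arms. Strong peptides lose little, but a panel relying on middling ones can lose twenty points of sensitivity or more. Settle the assay before using the survey sera.

1. Reserve reference sera that played no part in peptide selection for validation, obtaining more if necessary.
2. Rank peptides by strength and recognition frequency, discounting marginal positives. Begin with your three strong ones, preferably from different proteins, each at one third of the total.
3. Run candidate pools and individual peptides on the same development sera with identical detection reagents. Include weak and single-peptide reactors, subtract each animal's blank, and establish every pool's cutoff from negatives. Findings for small pools vary by laboratory, so test even the trio.
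4. Compute retention as pooled signal over highest individual signal, with a separate estimate for weak reactors. Cattle whose best reading is under the pool's cutoff divided by typical retention may be missed.
5. Include a middling peptide only when it increases total detections at matched specificity.
6. Fix the recipe and cutoff, then measure sensitivity (Se) and specificity (Sp) on the reserved sera, alongside separate wells and the best single peptide. If the loss is unacceptable, survey fewer cattle in separate wells.
7. Run the survey and calculate prevalence as (positive fraction + Sp − 1)/(Se + Sp − 1). Obtain an interval by bootstrapping both the validation and survey data, resampling by herd where appropriate.

An error in Se passes straight into your answer. If you assumed 0.95 when it was really 0.75, with high specificity, you would understate prevalence by about a fifth, however many cattle you tested.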